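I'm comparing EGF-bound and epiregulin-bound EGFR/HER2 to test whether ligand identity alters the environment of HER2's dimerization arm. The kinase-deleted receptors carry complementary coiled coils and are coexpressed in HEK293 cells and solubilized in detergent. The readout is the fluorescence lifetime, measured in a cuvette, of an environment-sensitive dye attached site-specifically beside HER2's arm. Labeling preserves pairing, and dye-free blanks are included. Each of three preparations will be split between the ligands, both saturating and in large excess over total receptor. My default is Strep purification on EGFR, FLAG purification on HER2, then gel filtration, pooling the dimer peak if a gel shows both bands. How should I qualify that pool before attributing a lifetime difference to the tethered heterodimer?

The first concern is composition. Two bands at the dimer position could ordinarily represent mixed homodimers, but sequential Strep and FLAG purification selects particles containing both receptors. That selection need not be perfect, however, and any EGFR homodimer carried through would run close to the heterodimer on gel filtration. The amount cannot be predicted from the protocol, so what matters is whether even a large share could change this particular measurement.

Suppose half the dimers were EGFR homodimers. They contain no HER2 and therefore no dye, so the sample would be dimmer per milligram of protein, but its fluorescence would decay at the same rate. Unlike a specific activity, a lifetime requires no estimate of how much complex is present. The emitting molecules are HER2, which self-associates poorly, was recovered through its tethered EGFR partner, and still pairs after labeling.

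An unlabeled contaminant could act indirectly by consuming ligand, but EGF and epiregulin are both saturating and in large excess over all the receptor present. Its intrinsic fluorescence is covered by the dye-free blanks. Splitting each preparation also gives the two ligands identical starting protein, labeling and detergent.

The planned qualification is therefore sufficient. Pool the dimer peak after both affinity steps if the gel shows both bands, and compare lifetimes within each of the three preparations. A consistent shift can be assigned to the tethered heterodimer without counting or removing EGFR homodimers.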